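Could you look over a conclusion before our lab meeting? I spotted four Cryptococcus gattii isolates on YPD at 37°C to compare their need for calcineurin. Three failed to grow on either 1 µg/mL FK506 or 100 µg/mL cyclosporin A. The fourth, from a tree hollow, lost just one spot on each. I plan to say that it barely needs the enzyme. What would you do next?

Your three sensitive isolates prove that the drugs are active, but say little about inhibition inside the fourth. Despite using different binding proteins, both drugs can fall short there, so expect deletion to hurt more. Compare two independent calcineurin deletions per background with their untreated and treated parents at 24°C and 37°C. An untreated mutant growing worse than its drugged parent suggests incomplete inhibition. Then run triplicate shaken cultures for up to 96 hours, because any remaining advantage on agar may vanish in liquid. Precedent is thin, so let those measurements decide.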